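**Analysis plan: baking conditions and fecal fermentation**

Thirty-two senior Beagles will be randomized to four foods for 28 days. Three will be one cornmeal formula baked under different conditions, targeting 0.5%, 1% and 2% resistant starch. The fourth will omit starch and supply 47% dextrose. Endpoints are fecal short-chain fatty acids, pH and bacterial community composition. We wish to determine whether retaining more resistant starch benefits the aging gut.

Tolerance will determine which diets enter the primary analysis. Starch-free food with this much dextrose gives Beagles diarrhea, which presumably explains the accompanying high pH, depleted fatty acids and altered community. Simply testing each baked food against it could make all three appear prebiotic.

Before randomization, three dogs will therefore eat the control for no more than two weeks, with stool score, fecal dry matter, intake and weight compared against their kennel ration. Scores should be 3.5–4 on a five-point scale running from liquid to hard. Recurring scores under 3, or loss of appetite and weight, will halt feeding. We would then repeat the pilot to learn whether pregelatinized starch does any better than dextrose.

We expect similar fatty acid totals and communities across the baked foods, but published results are mixed between labs, so we will test all six diet pairs and the trend with assayed resistant starch.

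Tolerance records will continue throughout. Any diet causing diarrhea will be reported separately, and our conclusions will rest on the remaining diets.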